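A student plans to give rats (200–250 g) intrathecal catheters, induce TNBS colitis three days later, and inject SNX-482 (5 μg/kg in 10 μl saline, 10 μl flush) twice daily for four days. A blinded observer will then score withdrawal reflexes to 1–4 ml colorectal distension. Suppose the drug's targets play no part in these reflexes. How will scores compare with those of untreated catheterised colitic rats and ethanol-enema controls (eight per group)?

The treated rats receive eight spinal injections that the untreated rats do not, so the comparison includes any effect of the saline as well as the drug. For that to resemble analgesia, the fluid would have to depress spinal transmission substantially and still be doing so during testing.

That is unlikely at these volumes. Each dose and flush totals 20 μl, a routine intrathecal volume for an adult rat. The animal has roughly a few hundred microlitres of cerebrospinal fluid and replaces it every few hours, so nothing accumulates between twice-daily injections. Isotonic saline has no local anaesthetic action, there is no solvent such as DMSO, and any pressure change is brief. The catheter is the more substantial insult to the cord, and both colitic groups have one.

The SNX-482 rats should therefore score about the same as the untreated colitic rats, and both groups should score higher than the ethanol-enema controls. TNBS inflammation sensitises colonic afferents and their spinal circuits, so abdominal contraction and lifting will appear at smaller balloon volumes. Scores will rise from 1 to 4 ml in all groups, with the separation probably clearest at low to middle volumes and narrowing as responses approach the top of the scale. With eight rats per group, the two colitic curves will differ a little by chance, but the treated rats should remain hypersensitive, with no systematic return towards control scores.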